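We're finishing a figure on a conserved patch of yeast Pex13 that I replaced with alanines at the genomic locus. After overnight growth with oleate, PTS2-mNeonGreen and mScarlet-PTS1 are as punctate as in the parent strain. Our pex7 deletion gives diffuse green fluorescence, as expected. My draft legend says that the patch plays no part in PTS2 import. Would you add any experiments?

Yes, I would repeat the comparison with much less Pex7. Cells can have enough of this reusable carrier to fill peroxisomes despite faulty recycling, and deleting it cannot reveal that reserve.

Put a tetracycline-responsive riboswitch just before the PEX7 start codon in parent and mutant. Grow these alongside your existing strains for 16 hours at 30 °C in rich medium containing 2% glycerol, 0.1% oleate and 250 µM tetracycline. Blot functional, singly tagged Pex7 to confirm matching reductions of about tenfold. That is only a starting estimate, so repress less if the parent stops importing.

Then measure peroxisome-to-cytosol ratios. If green falls below the parent only at low Pex7 while red holds, the patch is required when carrier is limiting.

At native expression, also compare Pex7 in a 20,000g pellet with the total after clearing at 2,000g. Enrichment in the mutant that disappears without Pex18 and Pex21 suggests that the carrier gets stuck.

Meanwhile, your legend should say, "No defect was detected at native Pex7 levels, and a role remains open."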